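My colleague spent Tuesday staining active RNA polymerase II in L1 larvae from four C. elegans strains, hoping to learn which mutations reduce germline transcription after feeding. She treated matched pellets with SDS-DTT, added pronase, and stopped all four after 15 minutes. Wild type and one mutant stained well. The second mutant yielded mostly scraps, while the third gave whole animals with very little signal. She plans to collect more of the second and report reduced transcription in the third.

Slides like these arise when strains that digest at different rates share one timer. A fast strain, ready at about 7 minutes, can fall apart by 15. A slow one may need 30, and until then it excludes antibody and appears to lack the target. Neither needs to have a recognized cuticle defect, and genotype does not predict the timing.

The transcription claim should therefore wait, and collecting more larvae will not cure overdigestion. She should repeat all four preparations, viewing 1–2 µL from every tube every few minutes. Her cue is the first rise in fragments and single cells, which look like dust at 100×. At that point she should quench that tube with 900 µL of L-15 containing fetal bovine serum, note the time, wash and fix. Germ cells must still lie beside their somatic neighbors, and those neighbors should stain.

A strain that remains whole and unstained after 30 minutes is uninterpretable. These times reflect one laboratory's experience, so she should pilot each strain herself.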